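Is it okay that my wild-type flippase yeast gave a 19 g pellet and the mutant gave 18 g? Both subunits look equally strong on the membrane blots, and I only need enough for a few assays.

Yes, that's fine. A difference of about 5% is ordinary variation between cultures, or even in how well the pellets drained, and your blots show that both subunits are expressed comparably. That much yeast should normally be plenty for a few assays.

Go ahead and process the two side by side, then normalise activity to the amount of flippase in each sample. Snap-freeze single-use aliquots in buffer with 10 to 20% glycerol so that you can repeat an assay without refreezing.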